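A binding site taken by one molecule is unavailable to another, so an abundant competitor can exclude a rare one. A mutant of the immune sensor RIG-I binds viral-type RNA well in isolation, yet recovers almost no stimulatory RNA from infected cells. Plentiful host RNA probably ties it up.

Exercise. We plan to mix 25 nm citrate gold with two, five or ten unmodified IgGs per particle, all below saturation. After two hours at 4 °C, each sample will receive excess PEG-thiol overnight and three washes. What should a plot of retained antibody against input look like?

Solution. Spare capacity exists only until a second binder arrives in excess, after which the scarcer one may lose its place. Gold is limited here as RIG-I was, and thiol vastly outnumbers antibody. Predicting two, five and ten could therefore overestimate every point.

The plot may lie flat, below detection. Competition alone doesn't predict so severe a loss, but it can happen to adsorbed antibody, probably through displacement. Because laboratories report different outcomes, check by running protein stripped from washed particles on a gel. For better retention, first give the IgG a sulfur-terminated linker, using 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at pH 8.6 and 4 °C. An input of ten should then leave about five per particle.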